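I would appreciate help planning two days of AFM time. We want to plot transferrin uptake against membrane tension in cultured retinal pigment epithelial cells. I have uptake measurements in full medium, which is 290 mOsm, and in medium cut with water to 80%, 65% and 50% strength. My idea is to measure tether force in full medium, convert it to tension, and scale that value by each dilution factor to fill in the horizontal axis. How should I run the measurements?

Spend most of the booking on diluted cells, because that axis has to be measured. Tension need not scale with dilution, and all four of your conditions could share nearly one value. In chemoattractant-stimulated HL-60 cells, going from 280 to 140 mOsm can leave tether force and polarity intact, while 70 mOsm roughly doubles tension and abolishes polarity. Spare membrane and volume regulation are possible explanations, but neither is established.

Support for that plateau is limited, and laboratories disagree, so check whether your epithelial cells have one.

Begin by extending your series to one-third and one-quarter strength. To take a volume V from osmolarity C₀ to C, add V(C₀/C − 1) of water. Those two conditions need two and three volumes. Hold transferrin and any stimulant at constant concentration, and inspect the cells at each dose. Continued protrusion hints that they are absorbing the shock.

Next, coat a cantilever with concanavalin A. Press on a cell at 100 pN for 5–10 seconds, withdraw 10 µm, and wait for the tether to snap. That jump in force is F. Dilute, wait about five minutes, and return to the same cell. Keep only single-step breaks occurring within 15 seconds, since extra steps indicate extra tethers and older tethers acquire actin.

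Obtain apparent tension from T = F²/(8π²B), treating the bending rigidity B as fixed at roughly 2.7 × 10⁻¹⁹ J. Plot uptake against these values, and use the gentlest dilution that consistently increases a cell's force as your raised-tension condition. If your uptake assay ends before five minutes, titrate at that time too, because a short-lived rise could be missed.

Finally, dilution can alter uptake for other reasons. Test your conclusion in normal medium by stretching the substrate, using cells seeded on an already stretched sheet for comparison. A 40% radial stretch approximates the 70 mOsm effect in HL-60 cells, though yours may differ.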